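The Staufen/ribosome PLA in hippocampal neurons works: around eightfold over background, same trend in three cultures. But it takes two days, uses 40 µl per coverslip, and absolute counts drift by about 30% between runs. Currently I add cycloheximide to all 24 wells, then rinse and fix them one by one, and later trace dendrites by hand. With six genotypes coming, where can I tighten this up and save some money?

Fix the cycloheximide timing first, because the last wells currently sit in drug longer than the first, which could add drift and bias genotypes. Long, strong exposure can reduce the signal of proteins that need active translation to stay on ribosomes, so check whether your existing counts fall with fixation order. Stagger additions in groups of four to six so each gets the same exposure, say 5 minutes at 100 µg/ml, then rinse and fix each group together. Spread genotypes across groups, and time fixation equally. If vehicle-only coverslips give the same counts, you can drop the drug.

For cost, invert coverslips onto 20 µl drops on Parafilm in a sealed, humid box, which should halve reagent use for 12 mm coverslips. Compare a few against 40 µl first, and keep reagent concentrations unchanged. Chamber slides with small wells are an alternative if your neurons grow well on them.

Some drift between runs is normal. Include wild type in every run, use one kit lot and master mix, and hold amplification time and temperature constant. Analyse with culture as a blocking factor and as your replicate, and show counts relative to matched wild type.

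Replace tracing with a MAP2 counterstain, using a chicken antibody if compatible with your probes. Threshold it in Fiji, exclude somata, and report dots per dendritic area or skeleton length, checking against your existing manual approach.

I'd keep the overnight primary incubation, since it costs little hands-on time. Store fixed coverslips in PBS at 4 °C for a few days to batch them.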